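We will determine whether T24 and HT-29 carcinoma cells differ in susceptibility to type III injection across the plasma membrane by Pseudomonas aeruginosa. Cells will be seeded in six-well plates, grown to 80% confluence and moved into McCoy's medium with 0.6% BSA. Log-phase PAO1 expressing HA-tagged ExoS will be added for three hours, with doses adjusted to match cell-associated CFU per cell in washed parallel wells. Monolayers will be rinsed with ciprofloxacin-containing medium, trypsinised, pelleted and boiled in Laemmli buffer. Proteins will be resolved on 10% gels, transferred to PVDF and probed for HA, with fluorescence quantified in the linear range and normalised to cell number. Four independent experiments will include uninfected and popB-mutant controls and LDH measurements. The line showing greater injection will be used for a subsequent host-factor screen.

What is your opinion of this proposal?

An HA band reports injection only to the extent that the ExoS came from inside host cells rather than from bacteria collected with them.

Several differences between the lines are already handled. Matching cell-associated CFU addresses unequal attachment, the common medium limits differences in secretion caused by calcium or serum, and LDH flags leakage from damaged cells. Normalising to cell number is reasonable despite different cell sizes, and trypsin should remove much of the exposed extracellular ExoS.

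However, ciprofloxacin kills bacteria without removing their protein. Adherent and internalised bacteria can pellet with the cells, and boiling in Laemmli buffer releases their ExoS. The popB mutant appears to measure this background, but productive host contact stimulates type III gene expression, so a translocation-defective strain need not contain as much ExoS as the wild type. Its uptake and intracellular survival may also differ. Equal CFU therefore does not guarantee equal bacterial ExoS, and subtracting the mutant signal may leave a different error in each line.

Location presents a related problem. Cell-associated CFU combines surface and internalised bacteria, and PAO1 can enter epithelial cells and express its secretion system there during a three-hour infection. If one line takes up more bacteria, it could accumulate ExoS that never crossed the plasma membrane by injection. The popB control cannot reproduce this, since it also differs in its intracellular behaviour. The subsequent screen might then find uptake factors instead.

The proposal should proceed with two changes. First, replace whole-pellet boiling with mild Triton lysis after quenching trypsin, spin out the bacteria, and blot the supernatant for HA and a bacterial cytoplasmic marker such as RpoA to check for contamination. Second, measure internalised bacteria by amikacin protection in the parallel wells, attributing a difference to surface injection only if uptake is minor or comparable. Bacterial ExoS very likely contributes to the planned signal; whether it or unequal uptake would reverse the ranking is uncertain, but the risk is substantial.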